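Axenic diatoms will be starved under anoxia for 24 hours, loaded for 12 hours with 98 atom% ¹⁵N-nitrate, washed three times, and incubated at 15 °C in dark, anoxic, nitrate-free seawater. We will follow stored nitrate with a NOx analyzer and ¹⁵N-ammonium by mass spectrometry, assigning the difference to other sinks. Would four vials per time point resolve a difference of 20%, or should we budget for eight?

Review: The difference to be resolved is between one measurement that counts every molecule and another that counts only labeled ones. Such measurements balance only if the source pool is fully labeled, and label entering an occupied pool is diluted by what is already there.

Here the pool is the intracellular store. Washing does not reach it, and some diatoms need more than two days of anoxia to empty it. Old nitrate will register as consumed while its ammonium goes uncounted. Eight vials would just put tighter error bars on a false sink, possibly much larger than the 20% being sought.

A starved and reloaded store can be only about half labeled, so spend the extra vials at time zero. Take at least three from each batch after washing, extract by repeated freezing and thawing, and correct for nitrate in adhering water. Measure ¹⁵N-nitrate and total nitrate in the same extracts, and call their ratio f. Divide the gain in excess ¹⁵N-ammonium by f before subtracting it from the nitrate consumed. Then choose the number of incubation vials with the uncertainty in f included in the power calculation.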